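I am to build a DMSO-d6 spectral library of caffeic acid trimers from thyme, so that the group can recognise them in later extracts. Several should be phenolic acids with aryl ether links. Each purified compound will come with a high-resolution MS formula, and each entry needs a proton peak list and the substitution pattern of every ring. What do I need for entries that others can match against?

A wrong ring pattern would spread to every later match. In DMSO-d6, salvianolic acid O hides an aromatic and an oxymethine proton, so a trisubstituted ring can look tetrasubstituted. D2O brings both out as broad singlets. Perhaps they start out too broad to see, but I can check my trimers whatever the cause. I'll subtract OH and COOH hydrogens from each formula and compare with the C–H integrals. Any sample that falls short gets a few microlitres of D2O in the same tube, an identical acquisition and a recount, broad peaks included, before I enter its rings.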